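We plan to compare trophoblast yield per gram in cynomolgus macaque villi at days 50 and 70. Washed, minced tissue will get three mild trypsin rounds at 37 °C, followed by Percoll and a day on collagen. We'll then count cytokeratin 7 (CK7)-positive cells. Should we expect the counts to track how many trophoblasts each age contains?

You would be using what a short extraction releases to describe everything present. Whatever is held most firmly goes uncounted, and that share can differ between groups. In biofilm assays, treated films can retain more stain during ethanol extraction than controls do, so a real increase vanishes from the liquid being read.

Your leftover villi could likewise hold much of the answer. Both counts may be low, and an apparent age difference could reflect ease of release.

In rhesus villi at 50–55 days, rounds 4–8 yield far more cells than rounds 1–3, with purity above 90% rather than around 40% after Percoll and plating. For your species and ages this is only a suspicion, so pilot both ages.

After your three rounds, add five 30-minute rounds in 0.2% trypsin with agitation, stopping each harvest with 10% serum. Process all eight separately. Stain for CK7, vimentin and nuclei, and count CK7-positive, vimentin-negative cells, since the main early impurity in rhesus carries both markers. Continue until yield falls or vimentin-only stromal cells actually rise, and report the sum as recoverable trophoblasts.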